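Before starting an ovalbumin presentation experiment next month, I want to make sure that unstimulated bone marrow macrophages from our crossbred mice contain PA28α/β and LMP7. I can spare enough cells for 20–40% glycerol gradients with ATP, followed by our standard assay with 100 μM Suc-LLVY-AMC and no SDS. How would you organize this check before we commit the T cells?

Fluorescence appears whenever an active particle releases AMC from the peptide, so each fraction reports combined cleavage without identifying the proteins responsible. PA28 greatly boosts purified cores, but gradient fractions from macrophages genetically lacking it give nearly the usual signal. Those lacking LMP7 give less, despite having about as many cores. That drop doesn't hold across all labs, since other preparations can be equally or considerably more active. Normal fluorescence thus cannot clear your cultures for either protein.

Spend your spare cells first on PA28 and LMP7 immunoblots. Include wild type and both knockouts, cultured alongside yours, so you can recognize the true bands.

Next, see how those verified controls behave on your gradients, loading the same amount of protein and repeating with fresh cultures. A knockout that repeatedly reads above or below wild type makes cleavage a useful first pass for that protein, with a blot to follow. If the readings overlap, go straight to the blot.

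Commit the T cells once both proteins are visible in your cultures.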